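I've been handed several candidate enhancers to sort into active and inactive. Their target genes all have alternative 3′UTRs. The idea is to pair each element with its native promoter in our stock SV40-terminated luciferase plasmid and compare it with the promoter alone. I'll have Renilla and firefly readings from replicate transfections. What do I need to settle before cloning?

The reporter's ending matters most. With the PTEN and NUDT21 promoters in MCF7, an enhancer can boost a reporter carrying a weak proximal poly(A) site yet leave an SV40 version unchanged or lower. I can't assume that holds for my genes, but I should look.

So I need four constructs per candidate: plus and minus enhancer, each with SV40 or with about 100 bp around the gene's proximal site fully replacing it. After equimolar transfection and firefly normalization, I'll divide the proximal fold change by the SV40 fold change. Anything above one beyond replicate scatter means SV40 understates the effect.

Why would it? The PTEN enhancer reduces read-through at the weak site without altering mRNA stability or the start site. Probably more transcripts get processed there, whereas SV40 has little room to improve. Whether the enhancer works on cleavage, elongation or termination is unsettled, and my ratio won't tell me. None of those answers changes the design.

I'll classify nothing as inactive until I've run all four and perturbed the endogenous element, measuring isoforms in resting and activated cells.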